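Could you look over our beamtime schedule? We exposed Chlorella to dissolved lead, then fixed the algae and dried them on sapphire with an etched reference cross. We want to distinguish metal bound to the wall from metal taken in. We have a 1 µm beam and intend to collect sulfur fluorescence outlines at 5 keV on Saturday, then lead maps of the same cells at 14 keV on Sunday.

Swap the two days. Saturday's exposure could make the algae shrink, dried and fixed though they are, and Sunday's wall-bound lead would then plot inside your outlines. The cross lets you correct a shift in position, but it cannot restore a cell's shape.

Before you begin, take micrographs and set aside some algae for focusing and exposure trials. Findings on shrinkage vary between setups, so scan one of these at 5 keV and remeasure it.

On Saturday, acquire all the 14 keV maps with a complete spectrum at each pixel. If zinc already defines the cells, you can stop there.

Otherwise, run 5 keV on Sunday at the fastest setting that resolves the boundary. Repeat the micrographs, checking size and any warping in the slow scan direction.

After fitting and alignment, the boundary should match any usable zinc edge to about 1 µm. If it does not, rely on zinc or the initial micrograph.

Finally, lead's Mα line contaminates sulfur. Where the maps align, subtract the Lα map, scaled using a sulfur-free lead standard. Elsewhere, outline with phosphorus.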